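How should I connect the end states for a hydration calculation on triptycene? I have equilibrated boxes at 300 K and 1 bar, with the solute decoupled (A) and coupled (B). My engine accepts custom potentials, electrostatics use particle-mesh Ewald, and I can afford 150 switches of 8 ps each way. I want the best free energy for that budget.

The hard part is fitting an abrupt structural change into a short run. A drive that ignores how far the system has fallen behind ends up forcing the change all at once, dissipating energy. On a linear path, water would remain among triptycene's blades and overlap its atoms until late, raising insertion work and costing you accuracy.

Use soft-core interactions inside enveloping distribution sampling:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E))], where β = 1/kT.

Choose s negative. The customary positive sign favours whichever state is already lower in energy, whereas a negative one steers U_B − U_A toward E, evicting slow water sooner and reducing dissipation.

From your two boxes, collect the mean μ and standard deviation σ of that difference, checking that singular overlaps don't dominate. Let E run linearly from μ_A to μ_B, and set s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B). Begin at α = −10 and adjust it in short pilots. Drive λ linearly both ways, counting the change in E as part of the work. Finally, apply the Bennett acceptance ratio and add μ_B to the A-to-B answer.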